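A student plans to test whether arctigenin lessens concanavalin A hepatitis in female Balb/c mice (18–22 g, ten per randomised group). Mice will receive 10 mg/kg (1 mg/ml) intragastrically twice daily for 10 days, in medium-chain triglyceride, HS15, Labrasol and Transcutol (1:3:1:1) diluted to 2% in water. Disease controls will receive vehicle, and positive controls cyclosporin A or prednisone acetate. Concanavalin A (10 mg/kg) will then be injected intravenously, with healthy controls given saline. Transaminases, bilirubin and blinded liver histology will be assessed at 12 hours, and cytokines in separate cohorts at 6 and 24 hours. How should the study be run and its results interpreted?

Concanavalin A binds in the liver sinusoids and activates T and NKT cells, which, together with Kupffer cells, release TNF-α and interferon-γ. Cytokines surge within hours, followed by hepatocyte necrosis and transaminases commonly tens of times normal.

Could ten days of vehicle contribute to that injury? A 20 g mouse receives 0.2 ml per dose, containing only about 4 µl of excipients. That is roughly 400 mg/kg daily in total, half of it HS15, and well below the amounts at which these routine oral excipients would be expected to harm the liver. Disease controls also receive the same vehicle as the arctigenin group, so it cannot explain a difference between them.

The study can therefore run as planned. Dose by body weight, keep the interval between the last gavage and the challenge constant, and intersperse the groups during injection and sampling. Compare groups by analysis of variance with correction for multiple comparisons, log-transforming skewed measurements, and use a rank-based test for histology scores.

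Disease controls should show much higher ALT and AST than healthy mice, with raised bilirubin and necrosis, and the positive controls should blunt these changes. If arctigenin lowers transaminases and necrosis relative to vehicle, pretreatment protects against this hepatitis. Lower cytokines at 6 hours would support a dampened early immune response, while the 24-hour cohort shows whether the difference persists. No reduction, with working positive controls, means no detectable protection at this dose.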